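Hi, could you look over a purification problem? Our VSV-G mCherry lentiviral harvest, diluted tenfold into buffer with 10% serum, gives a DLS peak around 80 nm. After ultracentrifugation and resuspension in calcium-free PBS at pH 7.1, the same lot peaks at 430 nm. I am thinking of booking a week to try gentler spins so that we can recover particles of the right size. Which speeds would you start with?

Test serum before changing speeds. These vectors self-aggregate when serum per virion is low, even without pelleting, so gentler spins may achieve little.

Dilute the purified vector in series, with and without 10% serum, keeping pH below 7.4. If the 430 nm peak gives way to one near 60-100 nm only with serum, reversible clusters are the likely explanation. Because serum scatters too, include serum-only blanks and confirm that treated aliquots retain their signal through a 0.2 µm filter. This behavior is documented narrowly, so let those controls decide.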